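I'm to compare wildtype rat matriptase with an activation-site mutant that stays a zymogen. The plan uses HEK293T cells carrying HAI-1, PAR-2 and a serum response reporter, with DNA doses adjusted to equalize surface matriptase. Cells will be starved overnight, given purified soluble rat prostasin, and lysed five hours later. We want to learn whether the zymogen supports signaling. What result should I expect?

The obvious worry is poor trafficking of the mutant, but equalizing surface levels covers that.

What bothers me more is that a normally tethered partner will arrive from solution. Interactions often borrow strength from whatever surrounds them, and look feeble when tested without it. I'm reminded of antibody fragments that bind a receptor on cells only when a certain drug is there, probably as an extra contact. A drug-free screen lists them as nonbinders.

My missing helper would be the membrane holding prostasin beside matriptase. So I expect wildtype to respond and suspect that the mutant will stay flat, even if it is functional. I could easily write that up as "cleavage required".

I don't know that rat proteins behave this way. But soluble prostasin does give a false negative with zymogen-locked R614Q in HEK293 cells, and coexpressing anchored prostasin brings that mutant to about wildtype level. Anchorage is only the probable reason, because dose and timing change too.

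I'll therefore base the comparison on cotransfection, using 100 ng of full-length rat prostasin plasmid per well of a 24-well plate, HAI-1 fixed at 100 ng, and no added protein. Each variant also gets inactive prostasin and empty vector, and I'll normalize to no-matriptase wells within each prostasin condition. If the rat zymogen is competent, it should signal with active anchored prostasin, while a catalytically dead matriptase stays near background.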